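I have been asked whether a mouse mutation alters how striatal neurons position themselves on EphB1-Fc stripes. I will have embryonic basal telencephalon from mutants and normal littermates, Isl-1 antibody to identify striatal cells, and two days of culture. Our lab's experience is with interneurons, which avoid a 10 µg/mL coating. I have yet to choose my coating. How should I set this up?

The only strength I have to go on was proved on a different target. If mine needs more input, it will sit at baseline while the familiar target assures me that all is well. Tumour cell counting has this trap: a stain validated on cells rich in cytokeratin misses most cells that carry little, until the signal is amplified.

Interneurons would be my bright cells. At their dose even normal striatal neurons spread evenly, so a mutant unable to stop would look normal, and I would miss the defect.

I need a coating that reveals stopping, which for this cue takes more than repulsion does. My main condition will be 50 µg/mL EphB1-Fc preclustered with 80 µg/mL anti-human IgG, with 10 µg/mL plus 30 µg/mL alongside. Each gets Fc-only controls matched in molarity and antibody. I will score Isl-1-positive cells separately, and confirm that normal ones accumulate on the stronger stripes before judging the mutants.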